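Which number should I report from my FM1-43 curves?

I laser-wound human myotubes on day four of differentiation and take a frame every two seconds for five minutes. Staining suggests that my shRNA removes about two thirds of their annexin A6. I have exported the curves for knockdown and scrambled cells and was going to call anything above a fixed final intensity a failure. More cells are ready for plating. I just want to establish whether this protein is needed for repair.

Best answer: Each curve reflects dye flowing into one cell, and each cell probably keeps a different amount of annexin. Alongside low plateaus and steep climbs, you can therefore get slow rises and high plateaus, sometimes in half the cells. A fixed threshold would conceal that uncertainty. Label those curves undetermined, without assuming they are failures.

Plate your next batch on gridded dishes so you can learn what becomes of each myotube. Early annexin knockdown can stop fusion, so if fusion suffers, transduce roughly eight hours after the switch to differentiation medium. Before wounding, photograph the fields, write down their grid codes, and number both targets and some untouched neighbors. An hour after wounding, find them again and mark each present or gone.

Report the number of wounded cells gone divided by the total wounded, for knockdown and scrambled cultures, with the dye categories beside it. Never drop a cell because it has disappeared.

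Not every lab gets the same outcome, so test whether loss tracks failed repair in your hands. Clear dye failures should tend to vanish, untouched neighbors should remain in both groups, and a viability dye should show that attached cells are alive.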